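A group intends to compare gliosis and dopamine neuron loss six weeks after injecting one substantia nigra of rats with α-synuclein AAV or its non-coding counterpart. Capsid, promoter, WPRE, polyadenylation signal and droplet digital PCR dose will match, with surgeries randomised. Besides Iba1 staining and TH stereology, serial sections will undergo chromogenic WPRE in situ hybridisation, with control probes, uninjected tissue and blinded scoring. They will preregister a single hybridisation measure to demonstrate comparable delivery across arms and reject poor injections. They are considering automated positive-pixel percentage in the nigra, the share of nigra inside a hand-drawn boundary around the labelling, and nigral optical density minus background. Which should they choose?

Vector leaving the needle spreads through the nigra and enters neurons. With capsid and dose matched and surgeries randomised, this step should be alike in both arms, and it is the step the measure is meant to report. The tissue, however, is collected six weeks later. In the interval, each transduced neuron fills with WPRE-containing RNA, and in the α-synuclein arm some of those neurons shrink, reduce transcription or die, taking their signal with them. The non-coding transcript may also differ in stability and localisation, despite sharing the promoter and polyadenylation signal. Equal delivery can thus leave unequal staining, in either direction.

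Optical density minus background depends on both RNA per cell and the number of surviving cells, with chromogen saturation further distorting the relationship. Positive-pixel percentage looks more objective, but a dead neuron's pixels turn negative, and a weakly labelled neuron contributes fewer pixels above threshold. Either measure could classify a well-injected rat with severe degeneration as a poor injection. Excluding that rat would remove the very effect under study. Control probes and uninjected tissue establish specificity, but cannot separate delivery from its consequences.

A boundary drawn around the labelling behaves differently. As neurons disappear or become paler, the surviving labelled cells, including non-dopaminergic ones where the promoter permits, still outline the territory that the vector reached. A sparse field and a dense field can enclose the same area, whereas a misplaced or largely refluxed injection leaves much of the nigra outside it. Hand drawing introduces judgement, but scoring is already blinded. Near-total loss of labelled cells could still shrink the outline, so some risk remains, although much less than for measures that fall with every lost neuron.

The group should preregister the share of nigra inside the hand-drawn boundary, as a measure of anatomical coverage. The drawing rule should be fixed beforehand to include specific labelling regardless of intensity, with the nigra defined by anatomical landmarks rather than by surviving TH staining.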